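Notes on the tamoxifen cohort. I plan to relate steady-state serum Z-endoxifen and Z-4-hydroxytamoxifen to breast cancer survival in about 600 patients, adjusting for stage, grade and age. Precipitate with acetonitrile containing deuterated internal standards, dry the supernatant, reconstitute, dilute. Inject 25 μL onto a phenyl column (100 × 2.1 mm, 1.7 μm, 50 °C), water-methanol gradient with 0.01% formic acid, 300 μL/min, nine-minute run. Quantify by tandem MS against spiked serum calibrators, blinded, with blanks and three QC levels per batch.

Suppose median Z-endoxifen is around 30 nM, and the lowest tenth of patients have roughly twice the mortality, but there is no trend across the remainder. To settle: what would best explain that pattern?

Endoxifen reaches serum only after tamoxifen is swallowed, absorbed and metabolised, largely through CYP2D6. The lowest tenth should therefore include many poor metabolisers, some users of CYP2D6 inhibitors and some patients who miss doses. Poor adherence can predict mortality for other reasons, but it would have to be common in that group and strongly prognostic to explain a doubling alone. Low parent tamoxifen would expose it.

Once in the tube, metabolite can remain in the protein pellet, stick during drying or suffer ion suppression. Deuterated standards and serum calibrators compensate for these losses, which have no reason to track survival.

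On the column, the less active E and 4′-hydroxy isomers could be counted as active metabolite because they share its mass. To erase a real trend, however, they would have to overlap enough to scramble patients across a severalfold concentration range. A 1.7 μm phenyl column with a nine-minute methanol gradient is well suited to separating them, and a 30 nM median is typical of Z-endoxifen measured selectively. Substantial inflation is unlikely.

The best explanation is a threshold in a saturating drug response. Most patients have enough active metabolite to block the oestrogen receptor, so more adds little, while the lowest tenth are underexposed, mainly through low CYP2D6 activity. The boundary would probably lie at roughly 10 to 15 nM endoxifen. With only about 60 patients below it, both the cutoff and the twofold estimate would be imprecise, and the association would support causation without proving it.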